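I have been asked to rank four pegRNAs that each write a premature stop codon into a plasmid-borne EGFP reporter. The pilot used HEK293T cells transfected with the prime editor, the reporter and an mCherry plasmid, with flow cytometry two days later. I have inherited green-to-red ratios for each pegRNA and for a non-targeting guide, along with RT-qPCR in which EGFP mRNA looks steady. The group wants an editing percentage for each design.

My first question is whether anything besides a stop codon could dim these cells. A nickase targeted to a reporter can modestly lower its protein without writing an edit. The non-targeting guide never brings the editor to EGFP, so the pilot comparison would count that background as editing.

Does mCherry help? It corrects for delivery, but I cannot assume it removes an effect at EGFP. The steady mRNA does not help either, because this protein loss can occur with unchanged transcript levels. Its mechanism is unknown, and there is no standard correction factor. I need another transfection.

1. I will set up matched replicates of editor with non-targeting guide, editor with pegRNA, and Cas9 H840A nickase lacking reverse transcriptase with that same pegRNA. Four designs need four nickase controls, each including any second nicking guide used with that design.
2. At about 48 hours, I will split each sample between flow cytometry and DNA extraction.
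3. I will deep-sequence the target amplicons and divide reads with exactly the intended edit by all aligned reads, listing indels separately. These efficiencies will set the ranking.
4. I will call the green-to-red ratios N for non-targeting, K for nickase and P for prime-edited cells. Total loss is 1 − P/N, background is 1 − K/N, and editing-associated loss is roughly 1 − P/K.

That last expression is unvalidated. It assumes that the effects multiply, that nickase and editor cause equal background, and that edited copies are dark. I will check it against sequencing across replicates and quote the sequenced value wherever they disagree.

If the group needs something today, I can give them the pilot's protein reductions, with a note that editing is unmeasured and probably lower.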